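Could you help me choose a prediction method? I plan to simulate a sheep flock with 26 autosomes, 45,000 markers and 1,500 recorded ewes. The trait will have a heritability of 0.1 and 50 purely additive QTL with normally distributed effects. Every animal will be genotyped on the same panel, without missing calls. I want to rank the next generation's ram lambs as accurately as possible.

Imputation error is the usual worry, but with complete genotypes you have nothing to impute.

Look instead at how few of your inputs matter. When a signal sits in a handful of predictors, a method that expects equal contributions from all of them gains little from that concentration, while a selective method can exploit it. Here a few of the 50 QTL will carry much of the genetic variance. GBLUP gives every marker the same prior variance, whereas trees can favour markers near those loci. That is probably why defaulting to GBLUP can cost you some accuracy among the lambs.

With about 50 QTL, a tuned random forest can beat GBLUP even on a purely additive trait. Your small reference population and low heritability favour the forest, odd as that sounds. Tune it on one separate replicate, then fit both models to the same 20 or so fresh replicates. Correlate the lambs' predictions with their true breeding values, and choose by the mean paired difference and its standard error. Expect a modest margin, and repeat the comparison if you add QTL, because the forest's accuracy falls while GBLUP's barely changes.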